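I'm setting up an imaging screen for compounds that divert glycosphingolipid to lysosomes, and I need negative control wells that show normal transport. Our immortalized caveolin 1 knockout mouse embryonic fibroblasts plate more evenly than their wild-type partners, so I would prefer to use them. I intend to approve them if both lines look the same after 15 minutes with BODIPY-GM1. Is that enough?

No, because some such knockout lines look normal at 15 minutes yet accumulate added glycosphingolipid in late endosomes or lysosomes over hours. Yours could resemble a hit. Findings vary between labs, so test both lines yourself.

Give them 5 µM albumin-complexed BODIPY-GM1 for 3 hours at 37 °C, wash, and chase for 1 hour. Image live with 20 nM LysoTracker Deep Red and score overlap blind, keeping your short pulse as a control. Extra overlap only after the long load disqualifies the knockouts. Meanwhile, assign vehicle-treated wild-type cells to the negative wells.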